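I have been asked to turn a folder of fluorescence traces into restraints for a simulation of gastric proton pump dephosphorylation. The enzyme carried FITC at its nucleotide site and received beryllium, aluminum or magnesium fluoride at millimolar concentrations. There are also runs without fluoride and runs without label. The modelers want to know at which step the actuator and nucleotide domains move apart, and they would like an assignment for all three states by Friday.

These traces arise from anything that changes the dye's brightness. Shielding by the actuator domain could raise it, and domain separation could lower it, each by several percent. But aluminum fluoride can also quench FITC strongly and nonspecifically. If I translate that into movement, I could build a fictitious opening into the transition state. The controls cannot reassure me, since none holds dye and complex together.

So I will take the aluminum restraints from structural data. I won't subtract a free-dye correction, because bound dye may respond differently.

For the remaining two, I need a true E2P trace and will request one with 5 mM MgCl₂ and 5 mM phosphate, without potassium. I will correct for drift and dilution, then compute 100 × (plateau − baseline)/baseline. A beryllium rise matching that reference would support an E2P-like arrangement, and a magnesium fall would be consistent with separation. Half-times within about twofold of those for inhibition, assayed with p-nitrophenyl phosphate, would strengthen both assignments.

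I will tell the modelers that these restraints are qualitative, and that the traces cannot place separation before or after the transition state.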